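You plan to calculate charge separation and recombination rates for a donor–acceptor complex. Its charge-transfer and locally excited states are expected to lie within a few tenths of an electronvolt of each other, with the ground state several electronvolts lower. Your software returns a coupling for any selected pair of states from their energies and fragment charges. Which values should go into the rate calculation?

Check recombination especially. Despite the large gap, two-state fragment charge difference (FCD) can give recombination couplings tens of times larger than multistate FCD, shifting rates a thousandfold or more while separation changes far less. Ignored mixing with neighboring states may be responsible. Since labs' findings conflict, compare the schemes yourself. Treat the ground state and all low-lying excitations together in multistate FCD, then repeat with a few more states. Keep two-state values that agree with both runs. For the rest, tentatively adopt the multistate values and report the spread in rates.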